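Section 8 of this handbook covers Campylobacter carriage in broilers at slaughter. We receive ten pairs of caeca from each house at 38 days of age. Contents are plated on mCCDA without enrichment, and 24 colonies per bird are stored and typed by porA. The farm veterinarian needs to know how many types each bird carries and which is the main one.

Base the report on deep sequencing. Even 24 matching picks can miss a co-dominant type or all represent a minority, and the limit 1 − 0.05^(1/n) covers only pickable colonies.

1. Freeze some mixed contents before plating, to preserve the original composition.
2. After picking, sweep the entire plate, including confluent patches, because missed types often grow too.
3. Extract both portions, bead beating the contents. Dilute the DNA, initially tenfold, to reduce inhibition.
4. Amplify the porA short variable region in triplicate with high-fidelity polymerase and sequence deeply. Include blanks to reveal contamination and a known mixture, since read proportions are uncalibrated.
5. Call exact variants, allowing length differences. Drop chimeras, stop-codon sequences and variants totalling ten reads or fewer as likely artefacts.
6. Confirm rarefaction plateaus and equalise depth, so samples are comparable.
7. Compare profiles using 1 − Σ min(pᵢ, qᵢ). Culture can shift proportions, so take abundance from contents and culturability from sweeps.
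8. Calculate (1 − p)^24 for any unpicked type of frequency p. Tiny values indicate systematic disagreement, which is worth checking because the supporting evidence is limited.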